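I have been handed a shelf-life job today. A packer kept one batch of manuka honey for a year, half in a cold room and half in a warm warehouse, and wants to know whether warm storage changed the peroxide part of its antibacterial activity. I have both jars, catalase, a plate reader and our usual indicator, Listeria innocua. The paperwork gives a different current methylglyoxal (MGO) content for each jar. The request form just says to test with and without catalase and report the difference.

My worry is what that difference contains. Catalase can relieve some inhibition by MGO alone, so I could overstate peroxide in both jars. With unequal MGO contents, I could even report a change in peroxide that never happened. Showing that the enzyme is harmless and destroys a peroxide spike would not catch this. The evidence is limited and there is no established correction factor, so I must measure the effect in my organism.

The essential addition is two artificial honeys, each matched to one jar's MGO. I will dilute all four materials identically over 1–32% w/v, with and without catalase, in replicate. Untreated, catalase-only and sugar-only wells go in too, even if that takes another plate.

I will use the smallest catalase dose that clears a spike in honey, and try the same mass of albumin. If albumin also rescues growth, protein binding is a likely explanation.

Sub-inhibitory manuka mostly prolongs lag, so final density will tell me little. I will start at about 1,000 cells/mL, read for 24 hours, and add doses wherever delays are measurable. For each well, I will interpolate the time to 10% of the untreated maximum blank-corrected optical density. Subtracting the time for broth with the same catalase treatment gives the delay, D. Anything that never crosses gets recorded as over 24 hours and stays out of the subtraction.

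For each jar and dose, I need two numbers:

P = D(honey) − D(honey + catalase)

R = D(matched MGO) − D(matched MGO + catalase)

I will give the peroxide share as roughly (P − R)/D(honey) to P/D(honey). If R is negligible, the form's approach stands. If P fails to exceed R beyond replicate error, I have not shown a peroxide contribution.

This unvalidated adjustment assumes that delays add and that MGO acts alike in real and artificial honey, so I will measure peroxide production in dilutions from both jars before blaming storage. If growth proves all or nothing, I will compare minimum inhibitory concentrations instead.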